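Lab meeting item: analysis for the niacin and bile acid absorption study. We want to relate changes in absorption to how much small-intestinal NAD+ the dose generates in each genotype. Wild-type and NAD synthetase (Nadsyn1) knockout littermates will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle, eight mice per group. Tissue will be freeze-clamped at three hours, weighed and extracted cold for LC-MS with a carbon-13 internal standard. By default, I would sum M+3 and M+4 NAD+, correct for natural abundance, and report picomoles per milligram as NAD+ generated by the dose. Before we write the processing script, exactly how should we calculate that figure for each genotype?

We can start with why M+3 belongs in the sum. Redox cycling exchanges the deuterium at ring position 4, so M+3 plus M+4 reasonably captures NAD+ whose ring came from the dose. Freeze-clamping and cold extraction limit losses after collection.

But does the unlabeled pool stay put? In wild type, labeled NAD+ can replace molecules that would otherwise have come from endogenous precursors, giving plenty of label with little gain. Knockouts cannot amidate NAAD, so their label must arrive indirectly, for example as microbially produced nicotinamide. A large dose could also change their unlabeled NAD+ through altered salvage or consumption. The labeled sum can thus misstate the gain differently in each genotype, and absorption presumably responds to NAD+ regardless of its isotopes. We need the change in the whole pool, and because baselines may differ, each genotype needs its own vehicle reference.

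The block creates an analytical difference too. Dosed knockouts should accumulate d4-NAAD, which is nominally five mass units above unlabeled NAD+. If our standard is carbon-13 M+5 NAD+, coelution could inflate its signal and depress our estimates in that group alone. We should confirm that the two are separated by mass or retention time.

For each mouse, we correct for natural abundance and tracer purity, sum all tissue NAD+ isotopologues from M+0 through M+4, convert to picomoles against the internal standard, and divide by tissue mass. Within each genotype, we subtract the vehicle mean from the dosed mean. The standard error is the square root of the sum of the two group variances, each divided by eight, and the genotype-by-treatment interaction tests whether the gains differ. These are group effects, to be compared with the corresponding changes in absorption.

The default carries a substantial risk of confusing replacement with added NAD+. We should script dosed minus vehicle total NAD+ within each genotype, report it as net gain at three hours in picomoles per milligram, and keep M+3 plus M+4 separately as label incorporation.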